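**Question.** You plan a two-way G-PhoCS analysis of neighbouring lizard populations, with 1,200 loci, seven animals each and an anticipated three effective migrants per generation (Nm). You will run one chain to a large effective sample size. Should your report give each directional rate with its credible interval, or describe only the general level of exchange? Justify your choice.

**Model answer.** The detailed option relies on precision assessed within one analysis. Such precision ignores choices held constant, making fine distinctions look secure. Similarly, the network layer that best matches a brain region can be reproducible under one metric and different under another.

Here the constant is the chain's start, and either population might wrongly be declared the main donor. Beyond roughly Nm = 1, replicate G-PhoCS runs can differ in magnitude and direction, probably because near-random interbreeding leaves little directional signal.

I would choose the second option, reporting high gene flow of unresolved direction if either estimate exceeds about 1. Saying more requires at least three independently seeded chains that agree, plus matched simulations that recover one-way migration without making symmetric migration look lopsided.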